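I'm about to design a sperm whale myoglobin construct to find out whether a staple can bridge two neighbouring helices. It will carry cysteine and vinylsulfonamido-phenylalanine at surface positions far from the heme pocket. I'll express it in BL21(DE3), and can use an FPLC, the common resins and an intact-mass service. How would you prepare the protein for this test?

Interference with heme binding is the natural worry, but your positions are well away from the pocket.

I'd think harder about the interval between making the protein and examining it. Any reactive group still unpaired during that time can be diverted, so a test of the site also becomes a test of the handling.

Most people would reach for a His tag and nickel. For reasons still unknown, that can turn this kind of myoglobin into dimers and oligomers, and you might decide that two well-placed residues couldn't reach each other.

Start with an untagged gene. Bind the lysate to SP Sepharose in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, and elute with a gradient to 500 mM NaCl. Pool the full-length fractions, concentrate them, and incubate overnight near pH 8.5. Then run a gel beside the parent, and treat a sample with iodoacetamide, since your staple is mass-neutral and a 57 Da gain reveals free cysteine. Vinylsulfonamide may close only about halfway even at a good site, so if stapling is incomplete, take chloroacetamide through the same tag-free route before moving the position.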